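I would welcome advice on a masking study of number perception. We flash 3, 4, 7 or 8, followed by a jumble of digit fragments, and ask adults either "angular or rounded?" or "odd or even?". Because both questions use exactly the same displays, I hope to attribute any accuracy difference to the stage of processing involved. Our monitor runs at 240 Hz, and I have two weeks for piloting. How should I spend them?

Spend them making the four digits equally detectable under your mask. Shared displays do not guarantee a fair comparison. Should 4 and 7 vanish more often, observers can answer "angular" to anything they miss, whereas parity offers no such shortcut.

Begin by asking only whether a digit appeared, leaving it out on half the trials. Vary the mask's position slightly, and mix the digits across onset intervals from guessing to perfect performance. Score d′ separately by observer, digit and interval, as z(hit rate) minus z(false-alarm rate) on the common blanks. Bootstrap the uncertainty and concentrate on the middle of the range.

Next, change the contrast or stroke width of individual digits and repeat until they agree. Carry those settings into both questions, at intervals where neither is at floor or ceiling.

The remedy still lacks a direct test, so include detection in the final sessions. Also compare, by AICc, a model with digit-specific thresholds and task-specific guessing against one with task-specific thresholds. If the first wins, your gap need not indicate separate stages.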